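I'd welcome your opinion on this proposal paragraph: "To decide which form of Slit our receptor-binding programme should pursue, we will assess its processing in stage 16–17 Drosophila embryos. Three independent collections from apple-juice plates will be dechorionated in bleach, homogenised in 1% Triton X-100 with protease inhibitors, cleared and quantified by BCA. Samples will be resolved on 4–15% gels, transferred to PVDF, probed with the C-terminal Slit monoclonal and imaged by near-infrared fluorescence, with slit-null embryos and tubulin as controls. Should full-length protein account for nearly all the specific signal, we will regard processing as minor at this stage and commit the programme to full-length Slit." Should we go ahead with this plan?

Your decision rests on how faithfully the two bands seen by this antibody represent the forms of Slit in the embryo. Specificity is covered by the null embryos, and near-infrared detection should give a usable linear range. Cleavage after homogenisation would add fragment, while poor transfer of the large precursor would reduce the full-length signal. Both work against your proposed conclusion, so neither is likely to produce it falsely.

The more serious difficulty is that cleavage yields a large N-terminal fragment, which carries the Robo-binding site, and a smaller C-terminal fragment, which is the only product your antibody sees. They are made in equal numbers, but need not persist in equal numbers. The N-terminal piece tends to stay associated with cells and matrix, whereas the C-terminal piece is more diffusible and may be cleared at a different rate. Using whole embryos means diffusion alone should not lose it, but protease inhibitors cannot restore what was degraded in life. You could therefore see almost exclusively full-length signal in embryos holding plenty of the N-terminal fragment, though how readily the C-terminal band shows up varies between labs. Neither tubulin nor the null would reveal this.

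Extraction adds a related uncertainty. Matrix-bound Slit may resist 1% Triton and leave with the pellet, so even an antibody against the other end could underestimate that fragment in cleared lysate.

I would make two changes before letting this decide the programme. First, measure the N-terminal fragment directly against full-length protein, using an N-terminal antibody validated on your nulls. Second, make that comparison in embryos lysed directly in hot SDS buffer, so that matrix-bound material is included. I cannot say whether the C-terminal fragment really is cleared faster, but I am confident the present design cannot exclude it, and it risks steering you away from a relevant receptor-binding form.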